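T cells that do not multiply on meeting a mismatched tumour seem to carry a useless receptor. Yet some of them kill that tumour, possibly because it provides enough stimulation for killing but not for division. A direct killing test recovers receptors that the first screen would discard.

Yeast that stay stunted after receiving a candidate phosphate transporter invite a similar mistake. The protein may work weakly, but probably cannot feed the whole cell. With another phosphorus source sustaining basal growth, its benefit can appear. Both screens set a condition for success that goes beyond having the function.

**Exercise**

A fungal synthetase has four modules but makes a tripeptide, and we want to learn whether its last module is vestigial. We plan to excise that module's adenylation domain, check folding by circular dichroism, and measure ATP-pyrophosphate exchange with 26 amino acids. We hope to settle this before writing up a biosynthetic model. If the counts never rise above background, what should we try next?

**Solution**

Look for the added condition in this assay. We are asking whether an adenylate forms, but counting label that returns to ATP by the back reaction. That return is our equivalent of cell division or colony growth. A competent domain can show no exchange, probably because its reaction is practically one-way, so the model could wrongly explain the short peptide by a dead domain.

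The next experiment is hydroxylamine trapping with all 26 substrates, since it requires no reversal. Combine 10 µM enzyme, 5 mM amino acid, 10 mM ATP, 15 mM MgCl₂ and 150 mM hydroxylamine in Tris at pH 8. After 16 hours at 30 °C, develop with acidic ferric chloride and read at 540 nm, subtracting each substrate's no-enzyme blank.

Follow any signal above the no-amino-acid control with intact mass analysis of a construct bearing the phosphopantetheinylated thiolation domain. Expect the amino acid's mass minus 18.01 Da. If multiples appear, cut amino acid and ATP to about two equivalents to expose single loading.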